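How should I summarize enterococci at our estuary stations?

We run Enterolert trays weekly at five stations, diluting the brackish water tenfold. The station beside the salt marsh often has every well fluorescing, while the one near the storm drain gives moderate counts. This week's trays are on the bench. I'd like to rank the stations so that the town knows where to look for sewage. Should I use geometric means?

Best answer: The standard route is to convert glowing wells to a most probable number (MPN) and average, but that assumes enterococci caused the glow. Other bacteria can produce it too. A resident population could keep saturating your marsh trays even if the drain's positives are real. I can't tell whether that is happening from counts, so check before ranking.

Save every tray. With suitable containment, normally BSL-2, withdraw liquid from randomly selected large and small positive wells and run an *Enterococcus*-specific PCR. If all n wells from a tray confirm, you have 95% confidence that the genuine fraction is at least 0.05^(1/n), about three quarters for ten wells. You can then report its MPN along with n.

Otherwise, test its other positives and recalculate using only confirmed wells, or list it as unquantifiable. Don't apply a percentage correction, since MPN is nonlinear and saturated trays supply only a minimum.

Compare each station with membrane filtration plates as well. Label the older readings presumptive, and build your ranking from confirmed samples.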